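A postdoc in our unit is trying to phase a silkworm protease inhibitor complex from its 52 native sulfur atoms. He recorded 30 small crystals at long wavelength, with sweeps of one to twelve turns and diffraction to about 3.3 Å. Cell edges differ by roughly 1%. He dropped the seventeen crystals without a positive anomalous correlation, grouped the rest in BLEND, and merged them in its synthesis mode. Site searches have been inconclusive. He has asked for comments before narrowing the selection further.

Bijvoet differences from sulfur amount to about one part in a hundred, small enough for imperfect scaling to obscure them regardless of multiplicity. BLEND synthesis runs AIMLESS, so all his selections have shared one scaling method. Changing that method may matter far more than choosing crystals.

He should restore the seventeen rejected crystals. With so faint a signal, most useful data sets can individually show zero or slightly negative anomalous correlation. He should then give all thirty, unmerged and consistently indexed, to phenix.scale_and_merge with Friedel mates kept separate. It applies local scales in reciprocal space and weights each data set to protect the anomalous differences. The default minimum_datafile_fraction of 0.30 would exclude his short sweeps, so he should use 0.05, checking that this is below his smallest observation count divided by his largest.

BLEND remains useful for grouping cells. Each group should be merged in Phenix and judged against the complete set with phenix.anomalous_signal and SHELXC. The complete set stands unless a group clearly beats it, although a truly non-isomorphous crystal should go.

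Promising data have an overall half-set anomalous correlation of roughly 0.6 or better, a few hundred observations per reflection with mates separate, and overall I/σ well past 100. These are not thresholds, but a respectable-looking multiplicity of several dozen may be too little. Persistent weakness calls for long, low-dose sweeps on his best crystals.

Next, he should feed the Phenix intensities to SHELXC, truncate where d″/σ declines to about 1.3–1.4 (noise is about 0.8), and allow SHELXD up to 10,000 trials. That cutoff may lie near the diffraction limit. A distinct upper group on the CCall versus CCweak plot suggests a solution, which density modification must confirm.

Experience with this route is thin, and it has not been compared with XSCALE, so he should check alternative merges side by side.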